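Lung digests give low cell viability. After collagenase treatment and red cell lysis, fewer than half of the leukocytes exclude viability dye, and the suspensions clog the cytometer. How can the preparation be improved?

The likeliest cause is overdigestion or rough handling, with DNA from dead cells producing the clogs. Keep lungs cold, process them promptly and mince with sharp scissors. For a mouse lung, start with 1 mg/mL collagenase D and 50 to 100 µg/mL DNase I in 3 to 5 mL of RPMI with 5% serum, for 30 minutes at 37°C with gentle shaking. Leave EDTA out of the digest, because it inhibits both enzymes. Stop with cold buffer containing 2% serum and 2 mM EDTA, pass through a 70 µm strainer and spin at 300 to 400 g.

Excessive red cell lysis is the next suspect. Limit ACK to one or two minutes and quench with ten volumes of buffer. Perfusing through the right ventricle often lets you skip it.

To locate the damage, check viability before and after lysis, with an undigested spleen alongside. Poor viability before lysis calls for a shorter digest or a different enzyme lot. If the spleen also looks dead, check your buffers and titrate the dye. Include an unstained lung sample too, since autofluorescent alveolar macrophages can look dead.

Filter through 35 to 40 µm mesh immediately before acquisition, and dilute to about 5 million cells per mL. Viability above 80% is realistic. If debris persists, a 40/70% Percoll gradient helps, at the cost of some cells, particularly myeloid ones.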